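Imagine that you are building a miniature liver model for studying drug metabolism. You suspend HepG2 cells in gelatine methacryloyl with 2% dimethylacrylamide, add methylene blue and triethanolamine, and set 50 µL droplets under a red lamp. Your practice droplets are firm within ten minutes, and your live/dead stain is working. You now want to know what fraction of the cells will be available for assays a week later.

That may depend heavily on when you warm them. Your instinct is to hurry those droplets into warm medium. But a gel becomes solid long before its monomer is used up, so most of the dimethylacrylamide may still be there, and it is far more poisonous at body temperature than in the cold.

So remember the order: cure cold, wash cold, then warm. Add your cells to cooled, still pipettable ink, and illuminate at four degrees. Stay at four degrees for two washes, each lasting ten minutes, with three millilitres per droplet. Change the medium again, and now you may use the incubator.

Cold affects the material too. It can set gelatine without crosslinking it, so prove that an empty droplet lasts an hour at thirty-seven degrees. It can also make the final gel stiffer, so time the chilling consistently and measure stiffness.

Will liver cells benefit? The evidence is slim and comes from fibroblasts. Test cold tolerance, keep a room-temperature comparison, and stain on days zero, one and seven.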